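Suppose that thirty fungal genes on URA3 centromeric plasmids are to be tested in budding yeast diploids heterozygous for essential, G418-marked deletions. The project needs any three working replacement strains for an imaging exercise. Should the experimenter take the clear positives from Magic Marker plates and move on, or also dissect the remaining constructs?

Selection in bulk can overlook weak successes, probably because background obscures them. Magic Marker plating can miss about a third of real complementation, including partial and even native rescue. Laboratories differ, so anyone calling a gene negative should check by dissecting tetrads and looking for small or third spores that carry the deletion and need the plasmid.

A miss does harm, however, only if that gene is needed or is declared inactive. Here any three will serve, and plating is the right choice. Plate beside empty vector and the native gene, choose three clear excesses, and confirm plasmid dependence on 5-FOA as usual. Record the remainder as untested by dissection.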